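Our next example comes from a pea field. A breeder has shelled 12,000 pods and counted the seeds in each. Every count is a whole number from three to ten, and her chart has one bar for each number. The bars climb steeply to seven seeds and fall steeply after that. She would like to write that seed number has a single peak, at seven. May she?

A hasty critic would wrongly tell her that the chart could have blurred two peaks into one. Remember when that happens. A violin plot smooths the measurements into a curve, and too much smoothing fills in a shallow valley. R's default `vioplot` can draw one bulge for equal groups about 2.5 within-group standard deviations apart, even with tens of thousands of values. Had she brought us such a violin of seed weights, we would ask for Hartigan's dip test and a second density plot.

But she has one bar for every value. Nothing has been smoothed or pooled, so any valley in her counts would be visible as a short bar between taller ones. A dip test could actually mislead here, because it expects continuous data and her values are heavily tied.

So she reads the chart in the ordinary way and writes that seed number in these pods has one peak, at seven. That describes the distribution, which is all she wanted. It makes no claim about how many varieties grew in the field.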